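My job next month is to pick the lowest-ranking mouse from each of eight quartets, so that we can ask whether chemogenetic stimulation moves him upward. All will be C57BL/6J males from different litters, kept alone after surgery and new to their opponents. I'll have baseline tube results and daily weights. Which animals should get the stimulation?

I need a mouse who would otherwise stay at the bottom. Someone comes last even when wins are random, and his later rise would look like a treatment effect. With males like ours, a week of nothing but tube tests leaves winners often swapping. Ranks are firmer after resident-intruder sessions, although the evidence is slim and not every lab sees the same thing, so our baseline has to prove itself.

I'll put the sessions first. Quartets should match within two weeks of age and about two grams, after about five days alone. Every male will host each of the others once under dim red light, for 30 minutes to 1 hour, making twelve sessions in about six days. I'll follow the weights, expecting some loss.

Then come at least seven days of paired round robins, the second in reversed order, tracked by Elo. Across quartets, I'll compare rank retention and repeat winners with simulated coin flips.

I'll pick the bottom male only where the whole order holds for at least four round robins. Elsewhere I'll withhold ranks and stimulation, try more sessions, and retest.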